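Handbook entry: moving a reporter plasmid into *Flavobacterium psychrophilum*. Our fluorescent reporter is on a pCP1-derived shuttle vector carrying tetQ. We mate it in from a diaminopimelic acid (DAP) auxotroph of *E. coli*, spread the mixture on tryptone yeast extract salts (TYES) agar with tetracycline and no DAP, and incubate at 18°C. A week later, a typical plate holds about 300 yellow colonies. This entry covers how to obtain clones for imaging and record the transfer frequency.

1. **Treat the tetracycline colonies as unverified.** Hundreds of recipients can grow by days 6–7 even when the donor has no plasmid, so the count shows neither success nor failure. Omitting DAP removes only donors.
2. **Change the marker, because this helps most.** Replace the tetQ coding sequence with aac(6′)-aph(2″), retain its expression signals, and select on 10 µg/mL gentamicin. Expect real transconjugants in about 3–4 days.
3. **Mate the plasmid-free donor in parallel.** Match cell numbers, plate batch and incubation time so that this control measures your background.
4. **Score daily and pick while the control is blank.** Similar counts from both matings mean the selection is uninformative.
5. **Restreak beside the parent, then extract the plasmid.** PCR from the original plate can detect leftover donor DNA.
6. **Calculate last, so that only confirmed clones contribute.** Transconjugants per recipient = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

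This advice rests on one strain and one medium. Tetracycline remains acceptable if your control stays blank and your colonies contain the plasmid.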